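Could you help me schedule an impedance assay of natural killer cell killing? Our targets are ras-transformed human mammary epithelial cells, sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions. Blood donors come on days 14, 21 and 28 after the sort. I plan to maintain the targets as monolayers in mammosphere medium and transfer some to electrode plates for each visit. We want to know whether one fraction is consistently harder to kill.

Put both monolayers into serum-containing complete medium from the day you sort. Use 1:1 DMEM:F12 with foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Both phenotypes can persist in this for about a month, so your last donor falls near the limit.

With your present plan, the non-stem targets would probably be dead by the first visit, and the attached stem-like targets would already be producing CD24-high epithelial cells. Impedance reads the whole well, so a changing mixture could pass for donor variation.

Aim for purity above 99.5%, and passage each culture according to its measured growth. Run CD44/CD24 alongside parental cells weekly and at every visit. Stem-like targets should remain mesenchymal, with vimentin and without cytokeratin 14, and a spare aliquot should form secondary spheres. If they drift, examine the medium before sorting afresh.

Reports from different groups conflict, so rehearse 14 days of culture before booking donors, checking survival, markers and appearance in both fractions.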